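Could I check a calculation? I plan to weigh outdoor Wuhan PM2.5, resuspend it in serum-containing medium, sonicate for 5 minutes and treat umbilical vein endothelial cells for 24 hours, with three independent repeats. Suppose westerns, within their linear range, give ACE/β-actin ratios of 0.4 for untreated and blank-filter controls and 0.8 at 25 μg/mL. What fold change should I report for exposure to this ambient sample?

Let's put the numbers up first: we have 0.8 over 0.4, and the bands are in the linear range, so we can take that ratio directly. The blank filter matches the untreated cells, which tells us that filter material and extraction aren't contributing appreciably.

Now, outdoor particles can carry endotoxin, and these cells can respond to it, especially with serum supplying the accessory proteins. Five minutes of sonication won't remove it. Could it account for some of the rise? Possibly, but we're asking about exposure to this ambient sample, and endotoxin collected from the air is part of that sample, just like its metals and organics. Even a large contribution wouldn't change our number. We'd only need to separate it out to claim that a particular component was responsible. Contamination introduced in the lab would be different, but the unchanged blank argues against that.

So we report a 2.0-fold increase in ACE protein normalised to β-actin, or a 100% rise over controls, after 24 hours with 25 μg/mL of this Wuhan PM2.5 preparation, giving the spread across the three independent repeats.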